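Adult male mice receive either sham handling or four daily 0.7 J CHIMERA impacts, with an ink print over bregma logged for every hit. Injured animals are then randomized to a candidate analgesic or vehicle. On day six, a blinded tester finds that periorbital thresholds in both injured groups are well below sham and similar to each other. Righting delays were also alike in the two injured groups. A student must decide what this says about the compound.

Most people would first compare the drug group with the injured vehicle group, and that is the right analysis here.

**1. When would that comparison be misleading?**

It would mislead if the injury had produced no allodynia to treat. This can happen when hits land about 5 mm in front of bregma, where mice still right slowly but thresholds may remain near sham. An effective compound would then have nothing to reverse.

**2. Does that concern apply to these animals?**

It does not. Every print lies over bregma, and the vehicle group is plainly more sensitive than sham. The model has supplied the intended phenotype, so the student can proceed without repositioning anything or piloting other sites.

**3. What should the student calculate and conclude?**

The student should calculate mean drug threshold minus mean injured vehicle threshold, with a 95% confidence interval, treating each mouse as one observation. The compound shows no evident benefit at this dose and time. If the interval excludes a worthwhile improvement, the result argues against one. Otherwise, the experiment is too imprecise to decide.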